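Anyone probing bacterial DNA with the S9.6 antibody would assume that a darker spot means more DNA:RNA hybrid. But the antibody also binds double-stranded RNA, which survives routine cleanup and varies between strains, so no shared background can correct for it.

Exercise physiologists likewise score rehydration as drink minus urine. This counts water lost in stool as retained, and flatters concentrated milk drinks, which can be poorly absorbed. Both totals include something besides their namesake, in amounts that differ between the groups compared.

**Exercise.**

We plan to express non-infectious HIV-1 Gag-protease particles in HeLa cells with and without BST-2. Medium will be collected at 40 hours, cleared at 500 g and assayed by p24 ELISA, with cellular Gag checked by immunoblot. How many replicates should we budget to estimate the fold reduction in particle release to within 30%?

**Solution.** Replicates narrow the scatter around whatever is measured, and here a protein total stands in for one form of that protein. Other forms inflate such a total most where the wanted form is scarce.

Particles correspond to hybrids or retained water, and free capsid to the RNA or stool water. BST-2 tethers particles but need not hold back free protein, so the restricted sample may read disproportionately high. We could obtain a precise underestimate of restriction.

Most p24 left under restriction may be non-pelletable, which probably explains why 5–8-fold in cleared medium can mean roughly 20–40-fold in pellets. Results are mixed between labs, so run a pilot before choosing a number. Save some input, spin equal volumes at 23,000 g for three hours, and confirm that pellet and supernatant amounts add up to it. If the pelletable fractions are similar, budget from the variance of the medium ratio. Otherwise, budget from that of the pellet ratio, adjusted for cellular Gag, and treat the medium ratio as a probable lower bound.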